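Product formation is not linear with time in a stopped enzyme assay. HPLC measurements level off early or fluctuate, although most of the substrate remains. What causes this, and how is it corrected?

An early plateau most often means the enzyme is losing activity, while fluctuation suggests inconsistent quenching or sampling. Cofactor depletion, product inhibition, equilibrium and product breakdown are the other candidates.

At the plateau, split the reaction and add fresh enzyme to one portion and cofactor to another. If enzyme restarts it, try 0.1 mg/mL BSA or a lower temperature. If cofactor does, supply more or regenerate it. If neither works, suspect inhibition or equilibrium, and measure earlier or remove product with a coupled reaction.

For scatter, mix aliquots immediately into three volumes of cold acetonitrile containing an internal standard, centrifuge, and dilute with water. Reinject one sample hours later: rising product indicates incomplete quenching, and falling product indicates instability.

Then take five or six early points below 10% conversion, checking that doubling the enzyme doubles the rate.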